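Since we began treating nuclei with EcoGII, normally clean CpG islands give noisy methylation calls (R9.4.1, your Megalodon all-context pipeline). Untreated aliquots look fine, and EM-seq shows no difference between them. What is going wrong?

Most likely, the m6A added by EcoGII is confusing Megalodon's 5mC calls. An R9.4.1 pore senses about five or six bases at once, so a methylated adenine shifts the signal at nearby CpGs, and the all-context model handles the two marks poorly when they occur together. CpG islands suffer because they are accessible and heavily labelled. Your matching EM-seq results argue against any real change in cytosine methylation.

Re-call CpGs from both aliquots' fast5s with Nanopolish or nanoHiMe, whose hidden Markov models tolerate nearby m6A much better. Basecall with Guppy's standard high-accuracy model, align with minimap2, then run nanopolish index and nanopolish call-methylation. Count log-likelihood ratios of at least 1.5 as methylated and at most -1.5 as unmethylated, excluding the rest. Call m6A separately in windows of about 50 bp, with nanoHiMe or by averaging Megalodon's adenine probabilities, and join the calls by read and position.

Check against EM-seq inside and outside labelled regions, since genome-wide agreement can hide local errors. If noise remains, confirm that both aliquots used identical models, thresholds and read quality filters. As a fallback, discard CpG calls with an adenine within five bases on the same strand. Masking only around called m6A keeps more sites, but misses adenines whose signal was mistaken for 5mC. Filter both aliquots identically and average several CpGs per read. Stricter thresholds alone may leave confident errors.

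Next time, include amplified DNA treated with neither enzyme, EcoGII, M.SssI or both, to measure errors in each direction. Lighter labelling should also help, at some cost in accessibility signal. If calls stay poor, use EM-seq for average methylation, or test R10.4.1 with Dorado on those controls.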